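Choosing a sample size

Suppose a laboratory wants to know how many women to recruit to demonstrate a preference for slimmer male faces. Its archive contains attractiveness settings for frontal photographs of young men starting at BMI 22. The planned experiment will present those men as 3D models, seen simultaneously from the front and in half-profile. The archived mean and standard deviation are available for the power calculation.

Base the expected effect on data from the planned display format, even if the raters differ. Lacking those, use expected 3D optimum = photographic optimum + 1.4 BMI units. A photographic optimum slightly below 21 then becomes roughly 22, leaving no slimming to detect at any sample size. Using the archive unadjusted would promise power for an effect that may be absent. Because this correction rests on limited evidence from young white male faces, first pilot both formats with the same raters in randomized blocks, then plan recruitment from the 3D settings.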